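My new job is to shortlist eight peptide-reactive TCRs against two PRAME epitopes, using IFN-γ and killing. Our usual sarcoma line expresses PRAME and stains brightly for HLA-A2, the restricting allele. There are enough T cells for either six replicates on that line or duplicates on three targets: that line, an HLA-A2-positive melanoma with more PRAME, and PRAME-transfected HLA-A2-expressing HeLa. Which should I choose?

HLA loss is the standard fear with tumour lines, but the staining answers that.

What bothers me is letting one kind of cell decide every rejection. Replication reduces noise, but if a target displays too little of an epitope, each replicate repeats the same miss. The sarcoma could give me six convincing blanks for a useful TCR.

I don't know that PRAME behaves this way. However, a hepatitis B S172 TCR can ignore antigen-positive HepG2.2.15 while recognizing other targets, possibly through low antigen and modest avidity, with cell background perhaps contributing.

I'll take the three targets, since they vary both abundance and background, and a miss on one line isn't grounds for rejection. I'll use full-length PRAME, reserve cells for antigen-negative counterparts, and titrate TCR-positive effectors from 1:1 to 1:50. For each epitope separately, I'll identify targets that draw a specific response from at least one TCR, and count failures only on those.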